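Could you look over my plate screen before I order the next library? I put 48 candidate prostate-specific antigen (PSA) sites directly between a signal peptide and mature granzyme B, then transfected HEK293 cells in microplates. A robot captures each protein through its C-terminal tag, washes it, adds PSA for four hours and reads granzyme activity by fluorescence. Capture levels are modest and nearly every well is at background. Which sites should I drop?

A ranking from this plate could discard your best sites. Granzyme B with only a new site ahead of it can express poorly and show no detectable activity even when that site is usable. All your wells share that scaffold, and normalizing to captured protein will not reveal how much is activatable.

Rebuild a handful, including apparent failures, as signal peptide, trypsinogen's acidic enterokinase propeptide, PSA site, mature granzyme B and tag. The segment can help although it is foreign to granzyme B. PSA must cut exactly at the mature N-terminus.

Run old and new versions on one plate, logging yield and activity per milligram separately. This pairing matters because the granzyme evidence is thin and tag placement may contribute. Follow wells with and without PSA for a full day, as four hours may be too short.

If activity recovers, rebuild the library and compare activated-to-untreated Vmax ratios. Verify the winners by immunoblot and N-terminal sequencing. Wash out serum, which inhibits PSA, and exclude enterokinase, which can still activate these proteins.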